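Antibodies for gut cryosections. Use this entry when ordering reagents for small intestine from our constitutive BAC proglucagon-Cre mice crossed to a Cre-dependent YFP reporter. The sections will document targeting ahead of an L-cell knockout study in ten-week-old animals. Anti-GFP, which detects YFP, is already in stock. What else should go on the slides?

1. Pair anti-GFP with anti-GLP-1 and score villus cores separately from epithelium, because this driver also labels GLP-1-negative mesenchyme.
2. Use ten-week-old reporter littermates with and without Cre. Newborns miss the stromal label, and Cre-negative tissue reveals background.
3. For characterisation, separate anti-GFP co-stains with vimentin and α-smooth muscle actin are workable. Each detects only some labelled stroma.
4. Read position, shape and GLP-1 together, since vimentin also stains some L cells.
5. Record both compartments as knockout targets, and never credit a phenotype to L cells from this driver alone.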